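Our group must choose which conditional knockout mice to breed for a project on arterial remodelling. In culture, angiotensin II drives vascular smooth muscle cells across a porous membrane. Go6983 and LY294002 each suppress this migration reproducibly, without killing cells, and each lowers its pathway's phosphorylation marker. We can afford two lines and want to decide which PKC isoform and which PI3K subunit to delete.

Choosing isoforms presumes that both families matter, so work out what produces these counts. As a simple model, write the migration remaining under a drug as M = K × C. Here K is the fraction left by inhibiting its kinase, and C is the fraction left by its other actions.

Both drugs reportedly affect L-type calcium channels, which vascular muscle expresses. A small C could thus make M small for both even when K = 1. Repeats merely sharpen M, viability excludes death, and phosphorylation shows kinase inhibition without revealing K.

Separate the factors before breeding:

1. Change C by using unrelated inhibitors, such as replenished wortmannin at up to 1 µM and a PKC pseudosubstrate. Normal migration despite verified suppression implies that K is near one for the isoforms covered.
2. Probe C directly by titrating nifedipine and diltiazem, with and without angiotensin II.
3. Test sufficiency with activators alone, remembering that PMA omits atypical PKCs.

Screen isoforms and order mice only for families supported by independent perturbations. A channel mouse needs equal support, from knockdown and evidence that the original drugs reduce calcium entry.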